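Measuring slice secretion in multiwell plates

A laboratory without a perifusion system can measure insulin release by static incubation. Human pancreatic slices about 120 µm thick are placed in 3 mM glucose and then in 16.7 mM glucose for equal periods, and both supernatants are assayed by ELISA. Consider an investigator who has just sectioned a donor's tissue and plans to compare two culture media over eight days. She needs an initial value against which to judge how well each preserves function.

Culture the slices for about 24 hours before taking the initial measurement. Sectioning temporarily suppresses their glucose response, and ordinary preincubation seems too short to relieve it. Because the suppression lies in the tissue, a plate assay inherits it just as perifusion does. An immediate test sets the standard too low, so both media may appear to preserve function that was actually lost.

Oxygen supply matters during the wait, since slices submerged in transwells can become hypoxic. Place up to three in 1 mL of medium with protease inhibitors in a coated, gas-permeable 35 mm dish. Keep them humidified at 30 °C and renew the medium every 8–12 hours.

On the following day, equilibrate and wash them in low-glucose Krebs buffer at 37 °C, then perform both incubations. Divide stimulated by basal insulin release, examine the absolute amounts too, and compare the day-eight ratios with this value within each donor.

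The interval rests on sparse perifusion evidence and may not be ideal. Assaying consecutive sections with and without recovery will show its effect in plates.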